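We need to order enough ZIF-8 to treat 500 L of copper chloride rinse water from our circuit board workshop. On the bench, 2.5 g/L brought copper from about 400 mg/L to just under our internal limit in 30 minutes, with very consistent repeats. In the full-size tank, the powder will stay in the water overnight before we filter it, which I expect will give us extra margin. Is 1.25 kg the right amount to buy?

Hold the order until you have measured overnight performance. ZIF-8 can transform and release captured copper, even when dosed in excess, leaving uptake about 20–25% below a repeatable half-hour value. That would put you well over your limit. Evidence across laboratories is mixed, so check your own rinse water.

Filter samples frequently for two hours, then at 6 and 24 hours, continuing until several successive concentrations agree. Repeat at higher doses, since the rebound may change with dose. Choose one whose final concentration meets your limit, and multiply it by 500 L.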